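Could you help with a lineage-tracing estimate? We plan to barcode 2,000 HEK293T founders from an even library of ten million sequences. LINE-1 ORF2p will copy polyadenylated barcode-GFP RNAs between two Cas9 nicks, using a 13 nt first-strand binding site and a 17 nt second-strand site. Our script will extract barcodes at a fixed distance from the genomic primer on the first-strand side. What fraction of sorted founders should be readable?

Shared barcodes are what people usually fret about, but your library is so large that they will be rare.

The fixed distance is more troubling, because it assumes that copying always begins where the primer was designed to sit. An enzyme that gravitates to another sequence, and isn't fussy about pairing, can begin there and shift everything that follows.

ORF2p binds poly(A) preferentially and seems to prime on the tail, inserting additional bases between your genomic primer and the barcode. Deletions occur at that end too. The affected founders stay green, but your script would discard or misread them, and you would lose real lineages.

Plan on only about half being readable. That is a rough, locus-dependent figure for a 13 nt first-strand site, even when the opposite junction is over 95% clean. Before ordering the library, make both sites about 30 nt, which can bring you to around 80% with a similar insertion rate. Stop there, as 50 nt lowers the rate. Then sequence both junctions in a pilot, with no tight size selection, and use the indel-free fraction on the first-strand side as your estimate.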